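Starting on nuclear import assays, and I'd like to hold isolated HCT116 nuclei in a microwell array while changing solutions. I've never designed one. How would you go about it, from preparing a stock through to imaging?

I'd use open PDMS wells on a coverslip beneath a simple flow channel, and get import working in a dish first, since envelope damage is the main difficulty.

Swell about five million cells on ice for ten minutes in 10 mM HEPES pH 7.5, 10 mM KCl and 1.5 mM magnesium chloride, with DTT and protease inhibitors. Dounce gently, add sucrose to 250 mM and spin at 500 g for five minutes. Avoid Triton and NP-40, which strip the envelope. Start with fresh nuclei, then compare aliquots stored at −80 °C in 50% glycerol before relying on them.

Measure the nuclei in transport buffer (20 mM HEPES pH 7.3, 110 mM potassium acetate, 2 mM magnesium acetate, 0.5 mM EGTA, 2 mM DTT and 250 mM sucrose), because buffer changes their size. Nuclei frozen in concentrated glycerol can stay much smaller after it is diluted out, so wells sized for fresh ones may hold them poorly. How much yours will shrink is uncertain, so before ordering the mask, measure the width and height of at least 20 fresh and 20 thawed nuclei from one preparation and design for those you will use. For 10 µm nuclei, try wells 15 µm deep at 40 µm pitch, with 13, 15 and 18 µm diameters on one mask. Make the channel about 100 µm high and the floor thin enough for your objective.

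Plasma treat, wet immediately and block with 1% BSA. Load a million nuclei per mL, let them settle for 15 minutes and rinse at 1 to 5 µL per minute. If they escape, slow the flow or deepen the wells.

Add about 1 µM fluorescent NLS cargo in 50% reticulocyte lysate with 1 mM ATP, 0.1 mM GTP and a creatine phosphate regeneration system. Include 70 kDa dextran in another colour to time solution arrival and reject leaky nuclei. Take confocal images every 30 seconds for 30 minutes at a fixed temperature, plotting nuclear over external intensity. Use wheat germ agglutinin and energy depletion as negative controls.

If most nuclei leak, switch to cells permeabilised with 20 to 40 µg/mL digitonin, which are more forgiving and should fit your largest wells.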